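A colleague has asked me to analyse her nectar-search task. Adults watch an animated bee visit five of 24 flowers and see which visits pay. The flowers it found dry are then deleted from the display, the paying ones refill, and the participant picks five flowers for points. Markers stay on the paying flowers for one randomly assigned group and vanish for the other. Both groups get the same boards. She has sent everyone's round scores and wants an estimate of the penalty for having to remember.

I would distrust a difference in averages if losing the markers could lead some people to retrace the bee's entire route, dry visits included. That habit looks like forgetting and calls for classifying people individually. Here, however, the dry flowers are gone before anyone chooses. Nobody can repeat a failure, and following what remains of the route is the best play.

So I'll calculate each participant's mean score, subtract the unmarked group's average from the marked group's, and report that as the memory penalty with a Welch 95% interval.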